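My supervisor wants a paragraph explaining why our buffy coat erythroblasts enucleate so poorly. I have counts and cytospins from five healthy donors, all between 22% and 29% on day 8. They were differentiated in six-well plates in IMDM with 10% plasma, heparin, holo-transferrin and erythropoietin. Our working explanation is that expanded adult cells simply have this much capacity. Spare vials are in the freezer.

All five donors shared one base, so their agreement cannot establish a cellular limit. IMDM can restrict differentiation despite the plasma, and human plasma-like medium (HPLM) may lift enucleation above half while producing more cells. The evidence is narrow, so I'll thaw three donors and run each in both bases, keeping supplements, density and feeds identical. On day 8, I'll multiply viable count by enucleated fraction and divide by input cells. Meanwhile, my paragraph will tie our rates to day 8 in IMDM and flag that base as a probable constraint.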